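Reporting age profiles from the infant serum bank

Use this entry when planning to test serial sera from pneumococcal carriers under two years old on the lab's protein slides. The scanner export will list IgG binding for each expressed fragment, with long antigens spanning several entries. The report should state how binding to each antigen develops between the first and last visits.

1. Chart every fragment's normalised log signal by age before combining entries. The brightest sometimes stays high while others change, as in ZmpB, and the maximum then conceals their movement.

2. Compare the shapes of the curves. Rankings give no warning when one fragment always leads.

3. Accept the maximum or mean if the curves are parallel, because both preserve a shared trend.

4. If the leading fragment is flat while others move, averaging can still leave a nearly flat profile. Report that region and the remaining fragments separately.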